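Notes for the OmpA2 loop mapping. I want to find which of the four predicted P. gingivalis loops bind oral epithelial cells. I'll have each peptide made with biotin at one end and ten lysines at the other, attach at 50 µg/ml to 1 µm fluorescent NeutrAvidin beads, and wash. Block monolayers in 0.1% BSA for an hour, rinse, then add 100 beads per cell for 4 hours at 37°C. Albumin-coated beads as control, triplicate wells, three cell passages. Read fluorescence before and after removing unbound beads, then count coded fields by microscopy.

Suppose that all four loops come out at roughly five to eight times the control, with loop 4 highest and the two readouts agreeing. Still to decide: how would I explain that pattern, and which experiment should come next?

Let's draw what the cell actually meets. Biotin anchors one end of each peptide to NeutrAvidin, which leaves the ten lysines facing outwards. They may be there for solubility, but at neutral pH they also carry about ten positive charges. With many peptides per bead, we have effectively made a polylysine-coated particle, and the epithelial surface is rich in negatively charged heparan sulphate and sialic acid. Multivalent binding of that kind could readily give five to eight times background.

Do the other steps protect us? NeutrAvidin itself is fairly neutral, and washing removes free peptide but leaves the bound tails. The BSA block covers sticky plastic without masking the glycocalyx, and we then rinse it away. Our albumin control beads are net negative and lack the tail, so they don't test this explanation. Four different loops all giving similar signals is just what we'd expect from their shared feature.

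Then we incubate for four hours at 37°C, which lets the beads settle and be taken up, something cationic coatings also encourage. That could enlarge the signal, though it is secondary to the charge problem. Fluorescence and microscopy agree because both count the same retained beads, whatever holds them there.

So our likeliest explanation is binding through the lysine tail, and we can't yet assign binding to any loop. Loop 4 might add a real interaction, but its lead could equally reflect net charge or peptide loading. Next we should remake the four loops without the lysines, using a neutral PEG spacer, and compare them at matched loading with scrambled versions and spacer-only beads. We'd include the original peptides and biotin–Lys10 alone to see how much the tail reproduces, and use a shorter or cold incubation to limit uptake. A tail-free loop that beats its scramble, and is competed by its own soluble peptide, would be a credible binder.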